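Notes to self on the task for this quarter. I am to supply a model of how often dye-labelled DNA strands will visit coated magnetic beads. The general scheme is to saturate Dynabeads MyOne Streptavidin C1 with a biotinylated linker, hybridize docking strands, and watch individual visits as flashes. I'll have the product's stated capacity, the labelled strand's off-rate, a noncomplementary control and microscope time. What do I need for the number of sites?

The stated capacity is tempting, but on C1 beads made this way, flash counting by DNA-PAINT comes out about a thousand times lower. More linker, sonication and fresh beads don't close that gap. My model needs a measured count.

I'll record the batch and control under inclined (HILO) illumination, with an astigmatic lens to take in whole beads. I'll start at 500 pM labelled strand, with 100 ms frames for 30 minutes, and go lower if spots overlap.

Next I'll pick out beads with DBSCAN clustering, drop misshapen clusters and note what fraction can't be told from background. Detections in consecutive frames become one event, unless they lie farther apart than the mean lateral uncertainty. Subtracting the control leaves E events per bead.

My first estimate is E divided by on-rate × concentration × duration. Borrowing 10⁶ M⁻¹ s⁻¹ from DNA origami makes that E/0.9. For final values, I'll simulate binding with that on-rate and our off-rate, varying the site number until each bead's E is matched. These "origami-equivalent accessible sites" go into the model with the on-rate unchanged.

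My benchmate asks, "How much can you trust that, and what if it doesn't deliver?"

On these beads it gives consistent counts at different strand concentrations and from half a movie. It could still undercount the physical sites, since sluggish binding or missed flashes would pass both tests. If my fits disagree, I'll look for overlapping spots and repeat with less labelled strand. If they agree but leave us too few sites, I'll measure total docking strands in bulk. Low loading sends me to the coupling, with preformed duplexes as the first thing to try. High loading points to access, kinetics or detection, so I'd try subsaturating linker or a longer spacer and recount. Neither change is a proven cure, so I'll build the model on the count from the batch we actually use.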